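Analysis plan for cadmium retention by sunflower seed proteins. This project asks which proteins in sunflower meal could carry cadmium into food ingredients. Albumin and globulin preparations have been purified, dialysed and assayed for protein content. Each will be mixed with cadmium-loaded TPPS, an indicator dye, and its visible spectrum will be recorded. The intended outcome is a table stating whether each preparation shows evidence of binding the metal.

Only spectra recorded with SDS will support a negative call. Without it, protein can capture released TPPS and red-shift its 414 nm band until it resembles the 432 nm cadmium complex.

The reagent will contain 50 mM HEPES–NaOH (pH 8.0), 2 µM TPPS and 6 µM cadmium sulfate, with 0.1% SDS added after complex formation. Because these conditions have limited validation, we will first scan metal-free dye with and without each preparation, in both the presence and absence of SDS. We will adopt the lowest concentration preserving the 414 nm maximum at our highest protein load.

Preparations at 0.05 mg/mL will be scanned over 400–450 nm alongside a protein-free blank and 0.1 mg/mL lysozyme. An increase at 414 nm with a decrease at 432 nm will count as binding. An unchanged spectrum will be reported as "not detected" only if adding EDTA to that mixture produces the 414 nm peak. Otherwise it will be inconclusive.

Calls are qualitative, and folding in SDS is unverified. Hits and consequential negatives will undergo calorimetry without dye or detergent.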